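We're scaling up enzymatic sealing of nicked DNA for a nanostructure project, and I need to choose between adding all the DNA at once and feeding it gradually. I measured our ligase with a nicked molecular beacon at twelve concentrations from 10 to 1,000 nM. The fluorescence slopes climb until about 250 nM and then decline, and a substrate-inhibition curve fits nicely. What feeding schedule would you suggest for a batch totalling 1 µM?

You may not need feeding. Concentrated beacon can brighten late even when ligation is unimpaired, producing a false Ki. First ligate an end-labelled, quencher-free version across your range under matching conditions, stop early, and run a urea gel. Compare product amounts, calculated as fraction ligated times substrate concentration. Consider feeding only if those also decline. Otherwise, add everything at once, and estimate timing from a plain Michaelis–Menten fit to lag-free wells around 10–225 nM. That boundary is provisional and Vmax will be extrapolated, so confirm completion by gel.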